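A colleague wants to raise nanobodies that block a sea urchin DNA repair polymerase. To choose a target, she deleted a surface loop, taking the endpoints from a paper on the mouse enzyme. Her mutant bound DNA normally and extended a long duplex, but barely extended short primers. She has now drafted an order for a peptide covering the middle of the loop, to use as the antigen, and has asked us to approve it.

Copying published endpoints and blaming the whole loop overlooks the ordered hinges, where losing one primer-contacting residue can explain the entire defect. Her peptide might therefore target a dispensable stretch. Normal binding and long-duplex activity cannot exclude this. Before ordering, she should map both endpoints onto a DNA-bound structure and titrate three new constructs against wild type: an interior deletion sparing all contacts, her deletion with only the suspect residue restored, and that residue changed to alanine in the intact enzyme. If only the alanine mutant is impaired, she should reconsider her antigen.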